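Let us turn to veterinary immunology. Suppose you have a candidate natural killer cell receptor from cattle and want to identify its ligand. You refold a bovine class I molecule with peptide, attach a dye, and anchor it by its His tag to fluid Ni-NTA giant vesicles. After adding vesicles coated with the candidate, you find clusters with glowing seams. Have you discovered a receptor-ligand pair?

You cannot tell until you have seen the class I vesicles on their own. Refolded, labeled mouse and human class I can draw vesicles together and collect at the seams, perhaps because membranes line up many weak interactions. The evidence comes from a single group, and your bovine molecule may differ, so test it.

Use the same loading as in the mixture. Alongside it, run CD2 alone, which should show no accumulation, and CD2 against CD58, which should accumulate. For each seam, take background-subtracted means and calculate R = I(contact) / [I(free A) + I(free B)]. Notice that a seam twice as bright as two equally coated partners scores just one. If class I alone averages above one over three or more preparations, while a lipid dye stays near one, your clusters could have formed even with a dead receptor.

Now repeat the mixture with the receptor vesicles in a second color, and score each kind of pair separately. Your claim must rest on seams joining a ligand vesicle to a receptor vesicle.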